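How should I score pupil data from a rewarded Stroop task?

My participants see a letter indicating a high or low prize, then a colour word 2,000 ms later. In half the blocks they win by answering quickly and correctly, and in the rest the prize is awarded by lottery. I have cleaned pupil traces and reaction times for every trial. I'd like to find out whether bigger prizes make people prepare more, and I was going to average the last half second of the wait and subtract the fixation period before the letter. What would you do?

Traces like yours come from a slow pupil following effort that seems to be mobilised just before it is needed. When the word appears, the pupil may be widening faster for high prizes while being hardly any larger. Your average could thus miss a clear effect, and its distant baseline probably adds noise from drift and the cue response. Score the rate of dilation instead.

1. Keep the block types separate. Expect the prize effect mainly where winning depends on performance.
2. Align to the word, pool all conditions and find the beginning of the final rise, roughly 700 ms before onset. Commit to that start before comparing anything.
3. Close the window 300 ms after onset, ahead of the cognitive response at about 400 ms. If your coloured words could evoke a light reflex, close it near 200 ms.
4. Compute Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where t is seconds and p is pupil size. This slope needs no baseline.
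5. Do that for each person's condition averages and test prize, block type and their interaction. Alternatively, put single-trial slopes into a mixed model after checking their reliability. With complete data, the mean slopes match.
6. Verify that the rise is approximately linear and that small window changes leave the effect's sign intact.
7. Re-baseline to the 500 ms preceding the word. A gap within 200 ms of onset is too early for the word to have caused it. It is the same ramp, though, so it gives no independent confirmation, and later differences may inherit it.
8. See whether steeper slopes go with quicker answers, the effect shrinks in lottery blocks, and size differences fade before feedback. All three favour effort, although reward-related arousal remains possible.

The window has had little validation, so treat it as a first choice to be checked. Report size secondarily, since simpler tasks can show it changing before the target and variable waits may spread preparation out.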